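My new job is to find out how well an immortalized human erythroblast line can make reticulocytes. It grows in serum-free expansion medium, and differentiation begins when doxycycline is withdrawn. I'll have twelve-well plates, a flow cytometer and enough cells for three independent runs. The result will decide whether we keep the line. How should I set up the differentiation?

I am being asked for a verdict on capacity, but can only measure performance under conditions that I pick. Whenever one default condition stands in for all of them, its shortcomings get charged to the material under test.

My default would be IMDM, or the expansion base we already stock. If either restrains this line, I'll underestimate it and we may discard something useful.

In primary human erythroblasts, the base itself can be limiting. Both kinds give roughly 20–30% enucleation on day 8, and 10% plasma doesn't rescue IMDM. Human plasma-like medium (HPLM) gives over 50% and more cells. That finding comes from one laboratory and is unexplained. For an immortalized line, which may have defects of its own, it is only grounds for suspicion.

I'll therefore split each run between IMDM and HPLM, matching density and doxycycline withdrawal. Both will get the supplements sufficient for primary cells in HPLM: 3 U/mL EPO, 500 µg/mL holo-transferrin and 2% human serum. I'll feed on days 3 and 6, and count viable enucleated cells per cell seeded on days 6, 8 and 10. If IMDM is limiting, HPLM should come out ahead.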